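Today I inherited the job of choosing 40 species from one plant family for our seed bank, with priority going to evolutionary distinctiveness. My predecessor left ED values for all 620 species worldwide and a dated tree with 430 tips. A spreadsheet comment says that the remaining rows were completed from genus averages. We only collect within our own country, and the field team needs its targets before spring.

I should recalculate ED on complete dated trees before choosing any targets. Those 190 averaged entries are imputations, and genus means can exaggerate ED by something like 40%. An unsampled species inherits its relatives' high scores, although adding it to the tree would divide their shared branches among more species. Sorting the sheet could let it displace a plant whose tree-derived score is sound.

I will find the best-sampled dated tree for the family, hold its topology fixed, and use PASTIS with MrBayes to place absent species within their genera across many trees. For each tree, ED is Σ(L/n) along the path from root to tip, with L the branch length and n its descendant species count. Only after calculating worldwide medians will I select our native species and note how consistently each makes the 40.

Support for that bias comes from vertebrates, and results on imputation are mixed, so plants may behave differently. Plotting old against new scores will tell me whether the averaged entries sit above the 1:1 line while the other 430 stay near it.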